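On protein arrays that measure serum antibodies, large proteins are often split into fragments. One fragment sometimes stays bright at every age while responses to the others change. Scoring the protein by its brightest fragment then hides those changes. Checking whether the top fragment switches won't warn you, because the same one can win throughout. The obvious repair, averaging the fragments, can still leave the protein looking nearly flat.

This happens with serum IgG against pneumococcal ZmpB in heavily colonised children from birth to two years. Binding to its conserved N-terminal region stays high and dominates even the protein's mean, while the other fragments show a maturing response. It is the exception: fragments of other pneumococcal antigens generally move together, and ZmpB's paralogues show ordinary age trends. Whether it extends to other organisms, other serum dilutions or vaccine time courses isn't established, so check whenever you compare fragmented proteins over time.

Why the fragment stays flat is unknown. It may saturate the assay, or antibody levels may really stay high as an early infant response replaces maternal IgG. Unrelated human monoclonal IgGs don't detectably bind it, which points to specific recognition without excluding weak nonspecific capture. The maximum hides the other fragments whatever the cause.

Before choosing a score, plot each fragment's normalised log signal against age. To screen many proteins, calculate the Pearson correlation over time for each fragment pair within each person, then average for each protein. Look first at bright proteins whose fragments correlate no better than those of near-background proteins, treating this as a guide and not a validated cut-off.

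If you need one number per protein, the mean of all its fragments' log signals is workable. Use the same fragments at every age, and include the dominant one, since dropping it discards the strongest response. But the mean dilutes change. If the brightest of k fragments stays flat and on top while the others rise by d, the maximum doesn't move and the mean rises by d(k−1)/k. If only one fragment rises, the mean shows just d/k.

The maximum remains reasonable for asking whether a protein is recognised at all. For trends, decide from the plots. If fragments move in parallel, either score will do. If only one responds, report that fragment. If the brightest stays flat while others change, report the dominant region and the other fragments separately, and don't count on the mean to restore the trend.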